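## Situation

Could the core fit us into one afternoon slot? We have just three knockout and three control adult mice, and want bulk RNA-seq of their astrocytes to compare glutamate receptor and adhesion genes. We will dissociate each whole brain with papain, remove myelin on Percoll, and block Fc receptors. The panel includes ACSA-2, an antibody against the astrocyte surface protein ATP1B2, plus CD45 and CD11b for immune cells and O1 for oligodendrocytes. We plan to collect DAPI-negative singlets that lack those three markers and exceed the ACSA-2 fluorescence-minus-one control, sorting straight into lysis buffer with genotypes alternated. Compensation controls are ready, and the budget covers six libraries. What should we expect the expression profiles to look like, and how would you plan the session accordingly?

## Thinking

Six brains in an afternoon seems feasible, but with only six libraries I need to know what will land in the tubes. Papain could damage the epitope, although ACSA-2 is routinely used after papain, so I can drop that worry. Dissociation will induce stress genes, but alternating genotypes should spread that evenly. Immune cells and oligodendrocytes have their exclusion markers.

Nothing excludes neurons, though. I would normally count on adult neurons dying during dissociation, but whole brain includes the cerebellum, whose tiny granule neurons are enormously numerous and comparatively likely to survive. From my knowledge of this system, they also express some ATP1B2. A fluorescence-minus-one control only shows where background ends, so a dim granule cell could clear it, lack all three exclusion markers and be collected as an astrocyte. Even with little RNA per cell, enough of them would matter.

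So I expect astrocyte profiles with a real risk of a substantial granule neuron signature, including Gabra6, Neurod1 and Slc17a7. Those cells would bring their own glutamate receptor and adhesion transcripts, exactly the genes we want to compare. Variable carryover across three mice per group could mimic a genotype effect, and sorting into lysis buffer leaves no cells to inspect afterward. Bergmann glia, which are rich in Gria1 and Gria4, would add another variable contribution.

Would a tighter gate be enough? It should help, but dim and bright populations may overlap, and Bergmann glia would remain. Dissection removes both sources for a minute's work per mouse, and nothing in our question specifically calls for cerebellum. I am fairly confident the contamination route is real, though unsure of its size.

I will ask for the single slot, remove the cerebellum from every brain at the same landmark before digestion, and collect the distinct ACSA-2-bright population with one gate across all six samples. I then expect profiles dominated by Slc1a2, Slc1a3 and Aqp4, with little neuronal signal, and our conclusions will apply to astrocytes outside the cerebellum.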